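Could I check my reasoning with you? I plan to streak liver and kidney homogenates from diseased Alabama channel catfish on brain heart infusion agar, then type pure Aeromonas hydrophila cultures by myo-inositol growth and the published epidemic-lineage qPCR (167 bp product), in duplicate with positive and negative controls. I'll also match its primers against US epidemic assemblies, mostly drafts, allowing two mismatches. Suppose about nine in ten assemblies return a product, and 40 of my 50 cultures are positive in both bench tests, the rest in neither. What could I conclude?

On the face of it, 40 of your 50 cultures belong to the epidemic lineage, with a phenotype and a genetic marker agreeing on every one.

What gives me pause is the tenth of assemblies with no predicted product. Could some epidemic strains escape the primers and be sitting among your ten negatives? Draft assemblies have gaps and contig breaks, so a missing match needn't mean a missing target. More tellingly, an epidemic isolate that escaped the primers should still grow on myo-inositol, and you'd have no such cultures. To hide among those ten, it would have to lose inositol use as well as the PCR target, and nothing here points to that.

So the first reading holds, provided your controls behave. You can conclude that 80% of these cultures type as the epidemic lineage (95% interval roughly 67 to 89%, if each came from an independent case), and the other ten are non-epidemic A. hydrophila. The epidemic lineage predominates among the isolates from the diseased fish you sampled.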